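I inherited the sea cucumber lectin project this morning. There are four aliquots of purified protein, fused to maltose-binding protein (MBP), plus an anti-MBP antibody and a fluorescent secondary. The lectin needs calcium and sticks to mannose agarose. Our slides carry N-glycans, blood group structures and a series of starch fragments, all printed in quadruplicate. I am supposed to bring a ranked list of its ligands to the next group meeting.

Those starch fragments will catch the tag, so I need a competitor. My instinct is 10 mM maltose, roughly 10,000 times its Kd. But printed maltotriose and longer chains hold MBP more tightly than maltose does, probably helped by crowded spots and antibody clustering. They could stay bright and end up in my ranking.

I will use maltotriose instead. Apparent affinity at one site falls by 1 + [competitor]/Kd, and moving from a Kd near 1 µM to one near 0.16 µM buys me about sixfold more competition.

1. I will make TBS at pH 7.4 with 0.1% BSA, calcium and **10 mM maltotriose**.
2. I will give the fusion 15 minutes in that buffer before applying it, precomplexed with the antibodies to strengthen weak signals. If I apply the antibodies separately, they get maltotriose too.
3. I will keep **1 mM maltotriose in all three washes**, two with 0.01% Tween-20 and the last without detergent, then spin dry and scan.
4. Alongside, I will run plain MBP with and without maltotriose, matching molarity and detection. Its maltodextrin spots should disappear with competitor, including the longest chains. I must also confirm that our antibody sees sugar-loaded MBP, or a blank means nothing.
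5. If the tag still shows, I will raise the wash maltotriose or use less protein.
6. I will rank only glycans that are positive in all four spots and negative in the blocked MBP control.

The controls matter because support for this recipe is qualitative, its transfer from PBS to TBS is untested, and the washes are less settled than the binding step.

I also cannot call the lectin negative for α-glucans, since maltotriose might occupy its own site. That would take another tag or cleavage, and incomplete cleavage could cost much of my stock.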